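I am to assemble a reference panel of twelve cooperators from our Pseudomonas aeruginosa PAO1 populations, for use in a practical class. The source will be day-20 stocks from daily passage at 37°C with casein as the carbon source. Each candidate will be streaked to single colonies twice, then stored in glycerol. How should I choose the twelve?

Mixed colonies would be the usual worry, but two rounds of streaking should deal with them. What bothers me more is that "cooperator" means completing a job with several stages, while a convenient screen tends to show just one. Anything that fails further along still passes, so successes get overcounted. Immunologists meet this when ranking donors' B cells by an early signal after cytokine treatment: a shortened receptor fires that signal while suppressing the later response.

My convenient screen would be a halo on skim milk, which mainly shows the protease LasB cutting casein. Growth also needs a secreted aminopeptidase to trim the fragments, and that enzyme depends on the regulator RpoS. Mutants in rpoS clear milk normally while living off their neighbours' aminopeptidase. They can make up a quarter of a population, so I could easily freeze several cheaters under the wrong label.

A halo therefore won't qualify anything on its own. Alongside milk and the adenosine growth test for the quorum regulator LasR, I'll patch candidates onto ammonium-free M9 agar with 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate as the only nitrogen source, including wild-type, lasR and rpoS controls. For unknown reasons, rpoS mutants fail there. I'll read that plate after 24 hours at 37°C and reject marginal growers. Since partial mutants can slip through, the final twelve must pass all three plates and grow well alone on casein.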